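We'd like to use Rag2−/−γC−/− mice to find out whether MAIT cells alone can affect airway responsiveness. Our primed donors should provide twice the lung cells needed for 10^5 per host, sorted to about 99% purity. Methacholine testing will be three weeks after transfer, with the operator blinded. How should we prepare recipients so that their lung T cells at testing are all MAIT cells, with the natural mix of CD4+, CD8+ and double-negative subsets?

Most people fret about getting enough cells, but your donors give you a comfortable margin.

Your difficulty is that the obvious handles for removing unwanted cells are also present on those you want to keep. People tend to rule out depletion as soon as they see such an overlap. Yet an overlap shows only what can be bound during treatment, and a population that later expands may show little lasting deficit.

For you, the shared handles are CD4 and CD8. Avoiding them would leave you relying on the sort, and its few conventional T cells can become 8–10% of the graft within a fortnight. A change in airway resistance could then belong to either population.

As it happens, a short course against both coreceptors soon after transfer gives you what you're asking for. Conventional T cells fall below detection, whereas lung MAIT cells reach almost their usual frequency with roughly the natural subset mix. No one has worked out why the two fare differently.

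Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, note their subset split, and inject them intravenously. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 6. Don't extend dosing up to the test, since that would need fresh validation. Check purity, MAIT counts and subsets in a pilot with and without treatment, and put antibody-only hosts through the methacholine protocol too.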